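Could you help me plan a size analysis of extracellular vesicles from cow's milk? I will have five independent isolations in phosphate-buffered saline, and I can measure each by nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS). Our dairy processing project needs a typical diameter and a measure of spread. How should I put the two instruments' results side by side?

Calculate the NTA spread under two weightings. Converting counts to intensity weighting seems the natural way to match DLS, but in extruded phosphatidylcholine vesicles, thin-shell conversion barely reconciles the means and makes samples look more uniform than DLS indicates. Whether milk vesicles behave likewise is unsettled, so assume neither that shortfall nor a benefit.

1. For each isolation, start with three 1 min DLS runs, fitted by cumulants, and three 30 s NTA videos.
2. Drop short tracks. Estimate the number distribution by iterative maximum likelihood from a uniform start, stopping when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%.
3. Make a converted copy by multiplying each bin by its modeled scattering intensity at your DLS wavelength and angle, then renormalizing.
4. Compare each version's relative variance (variance/mean²) with the replicate DLS polydispersity indices.

Put the number-weighted mean and relative variance beside the DLS results. Include the converted values too if their relative variance comes as close or closer, and omit them if it is consistently low and further away across your five isolations.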